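Dear colleague,

A hasty reader, seeing dendritic calcium rise under an N-type channel blocker, would decide that those channels admit none. They do admit it, but they also activate potassium channels that shorten the voltage spike. Blocking them prolongs the spike and lets calcium in elsewhere. Disable the potassium channels first, and the expected fall appears.

A drug's secondary consequence can thus bury its primary one, which brings me to your project.

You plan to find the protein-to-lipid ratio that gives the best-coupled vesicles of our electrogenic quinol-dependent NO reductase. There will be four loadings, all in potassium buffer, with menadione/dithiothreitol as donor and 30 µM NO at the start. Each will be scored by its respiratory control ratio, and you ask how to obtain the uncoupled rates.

Your ionophore corresponds to the blocker, and NO consumption to the calcium signal. Collapsing the gradient should raise consumption, while any harm to catalysis lowers it, so even your best loading might look poorly coupled. The neuronal effect is indirect, whereas yours would fall on the very enzyme you measure. Since you can't disable that, separate the effects by taking away the gradient instead.

The customary choice, valinomycin, can itself inhibit a quinol-dependent NO reductase and conceal the stimulation you need. So put some enzyme in detergent and measure its rate with each candidate ionophore, at working strength, relative to solvent. Pick a protonophore that makes no difference and use it by itself on fresh vesicles. I would start with 10 µM CCCP. Run coupled and uncoupled traces separately, and compare them at one NO level between 5 and 10 µM, since high NO can penalise the uncoupled trace more.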